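A cell biologist might assume that cells dividing before a treatment remain a dividing group afterwards. In fact, stress drives many into a protective resting state. Their improved survival is credited to the dividing group, so the benefit of resting appears smaller than it is.

A microbiologist can lose an effect by adding up places. Biofilm grows both on the bottom of a well and in a ring at the surface. When only the bottom responds, a thick ring leaves the total nearly unchanged. Both measurements blend parts that should be distinguished.

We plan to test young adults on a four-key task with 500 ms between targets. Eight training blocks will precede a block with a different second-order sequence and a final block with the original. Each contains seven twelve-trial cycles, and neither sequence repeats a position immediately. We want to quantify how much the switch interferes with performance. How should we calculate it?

Here a block label stays fixed while the person changes, just as the cells outgrow their classification. Adapted trials then act like the ring, adding bulk with less of the response. Gaze evidence places the start of adaptation within two or three cycles, with a similar delay for readjustment. Averaging entire blocks would probably understate interference, through both faster late transfer and a slower return baseline.

No reporter marks the moment when a participant converts, so separate the trials by position. Plot median correct reaction time per cycle. Define initial cost in advance as transfer trials 3 to 26 minus the final two training cycles, treating this window as a starting suggestion. Define adaptation as that window minus the last 24 transfer trials, less the equivalent training difference. Report recovery on its own, and give the whole-block cost too, since with comparable baselines its shortfall estimates the dilution.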